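Substances that survive preparation alongside an analyte can hide it.

Enzymes that detect a sugar polymer from diatoms can give no signal in concentrated, desalted culture medium that contains it. Other polymers retained with it possibly block the enzymes, and further purification reveals it.

Likewise, DNA extracted from cat faeces on magnetic beads can bring PCR inhibitors along, so that parasites go unnoticed. A solvent wash before extraction reduces the inhibition. In both cases, a processed sample is less clean than it seems.

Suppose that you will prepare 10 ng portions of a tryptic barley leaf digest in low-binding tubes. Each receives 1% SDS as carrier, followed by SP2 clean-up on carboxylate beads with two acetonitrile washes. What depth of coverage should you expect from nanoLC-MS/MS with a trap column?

This plan also assumes that purification passes only the target, although any residue can weaken detection. SDS corresponds to the inhibitors, and LC-MS to the enzyme reactions. Expect broad peaks and about three quarters fewer identifications than from unprocessed digest, probably through detergent carryover. Many proteins will falsely appear absent.

SDS tolerance falls with input: even 5% is manageable at 250 ng, but that is no guide at 10 ng. Because this interferent is added by choice, replace it. Polyethylene glycol (PEG) can more than offset clean-up losses.

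1. Prepare a 2% stock of equal parts PEG 200, 400, 600, 3000, 4000 and 8000.
2. Add 0.75 µL to 14.25 µL of SDS-free digest, giving 0.1%.
3. Add 6 µL of beads (50 µg/µL) and 399 µL of acetonitrile, then bind, wash and elute as usual.
4. Compare 0, 0.01 and 0.1% PEG with unprocessed digest, and keep the lowest fully effective dose.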